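Biological functions share equipment, so when you disable one, you often disable its neighbour. Take the bacterium Zymomonas. Delete the catalytic part of its ATP synthase, and starved cells no longer make ATP after an acid pulse. But they also make it poorly from glucose, which needs no synthase. Nobody knows why.

Or take the channel ASIC3, whose desensitisation is shifted by amiloride. Some external mutations erase that shift, apparently locating the drug's site. Yet they change drug-free gating too, so binding may be untouched. The mechanisms differ, but both mutants invite us to blame too much on one loss.

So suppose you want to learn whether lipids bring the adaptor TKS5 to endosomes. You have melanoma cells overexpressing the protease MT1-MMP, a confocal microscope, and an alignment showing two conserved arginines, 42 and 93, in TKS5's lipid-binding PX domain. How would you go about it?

You'll want to break something, and again whatever else breaks will be counted in your answer. Change both arginines, and the hidden loss, like glucose metabolism or gating, is association with MT1-MMP. Recruitment vanishes, and you wrongly declare lipids indispensable.

No alignment would tell you this, but R42A alone removes detectable lipid binding and mostly spares association and recruitment. R93A does the reverse. So make them separately. Put each on a lipid strip, and test each for co-immunoprecipitation with MT1-MMP. Then measure endosomal intensity at equal expression, and credit lipids only with what R42A loses, provided it still associates with MT1-MMP.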